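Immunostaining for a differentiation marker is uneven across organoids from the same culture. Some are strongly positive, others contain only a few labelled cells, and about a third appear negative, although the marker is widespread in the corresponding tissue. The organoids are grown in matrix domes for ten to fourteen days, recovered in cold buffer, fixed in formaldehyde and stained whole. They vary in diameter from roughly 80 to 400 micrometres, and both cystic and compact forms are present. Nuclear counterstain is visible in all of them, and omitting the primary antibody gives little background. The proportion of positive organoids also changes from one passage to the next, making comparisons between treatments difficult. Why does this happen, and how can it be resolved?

The likeliest cause is real variation in differentiation, possibly compounded by poor antibody penetration. Mixed cystic and compact forms and shifts between passages both point to biology. The counterstain does not prove antibody access, since small dyes enter far more easily, and omitting the primary only tests background.

To separate the two, split one fixed batch, stain half whole and section the rest, with the corresponding tissue as a positive control. If sections are uniformly positive, the problem is access, especially if whole mounts fail mainly in large organoids or their centres. If negative organoids persist, particularly small or thin-walled ones, the variation is real. If the tissue also stains weakly, revisit fixation and retrieval.

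For real variation, standardise the starting material. Seed a fixed number of cells or strained fragments in equal domes, use a narrow passage range, and keep to one lot of matrix and growth factors, as conditioned medium is a common source of drift. Harvest on a fixed day, since ten versus fourteen days can matter considerably. Expansion medium often suppresses differentiation, so try a defined final three to five days in differentiation medium, which for many epithelial systems means reducing Wnt support. If the marker remains scarce, check by qPCR whether that lineage is being produced, and thaw an earlier passage.

For poor access, remove residual matrix with cold recovery solution for 30 to 60 minutes, fix for about 30 to 45 minutes, and permeabilise in 0.5% Triton X-100 for one to two hours. Incubate with primary for two days at 4°C with rocking, then clear before imaging. Coat tubes and tips with BSA to avoid losing organoids. Sections are the dependable fallback.

Some heterogeneity will remain, so run every treatment alongside its control within each passage. Score the percentage of positive cells in roughly 30 to 50 organoids per condition, and compare paired results across at least three independent cultures.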